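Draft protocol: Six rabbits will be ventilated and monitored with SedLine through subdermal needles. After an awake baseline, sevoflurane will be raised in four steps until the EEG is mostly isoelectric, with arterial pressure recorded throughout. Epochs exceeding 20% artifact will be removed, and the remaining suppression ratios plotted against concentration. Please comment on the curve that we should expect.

Comments: The exclusion rule assumes that data go missing regardless of their value. That assumption is doubtful whenever a treatment extinguishes the signal, because an automatic screen may read the residual noise as a recording fault. The more complete the response, the less likely it may be to survive.

True suppression should climb with concentration. However, if isoelectric epochs trip the 20% limit, your plotted curve could level off early or lose its final point, suggesting a ceiling that the rabbits don't have.

This remains a suspicion for rabbits. In dogs, SedLine sometimes assigns high artifact to heavy suppression without movement, and sometimes assigns very little. On the small amount of evidence available, artifact at peak suppression averages above the awake level with sevoflurane and below it with isoflurane or propofol. The reason is unknown. Please amend the protocol so that neither depth nor exclusion rests on that percentage alone.

1. Save raw EEG, suppression ratio, muscle activity and artifact together.
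2. In a pilot rabbit, reduce the dose after the deepest step, leaving the needles alone. Flags caused by suppression should subside as continuous EEG returns.
3. Inspect flagged epochs, retaining nearly flat ones with low muscle activity and acceptable impedance.
4. Plot each rabbit's curve with and without exclusions, stating the time lost at every concentration.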